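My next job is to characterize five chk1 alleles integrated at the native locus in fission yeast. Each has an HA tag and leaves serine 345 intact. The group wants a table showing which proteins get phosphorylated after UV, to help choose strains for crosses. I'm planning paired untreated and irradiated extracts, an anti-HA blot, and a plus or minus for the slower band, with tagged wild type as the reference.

The minus signs need more thought. On a multicopy plasmid, Chk1-D469G is phosphorylated after UV but shows no shift in whole-cell extract, even when wild type does. I don't know whether integrated alleles can be missed in the same way, but my wild-type lane can't exclude it.

I'll keep the direct blot as the first pass and give clear UV-induced shifts a plus. For the others, I'll grow enough cells for 10 mg of protein per condition, untreated and at 100 J/m², together with wild type and S345A. I'll lyse with phosphatase inhibitors, immunoprecipitate with anti-HA, and divide each eluate between a phospho-S345 blot and an HA blot. The HA blot will tell me whether these single-copy strains yielded enough Chk1 to compare.

A repeatable damage-induced band absent from S345A earns a plus, even if it is weak. Poor recovery or failed controls mean another run. Where recovery matches a strongly responding wild type and the mutant is still blank, I'll put "no detectable S345 phosphorylation" in the table.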